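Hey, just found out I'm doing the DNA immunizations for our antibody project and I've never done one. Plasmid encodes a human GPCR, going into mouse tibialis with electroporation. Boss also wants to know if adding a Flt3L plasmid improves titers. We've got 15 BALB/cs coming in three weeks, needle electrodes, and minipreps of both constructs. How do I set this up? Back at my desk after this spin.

I'd run five mice each on GPCR plus empty vector, GPCR plus Flt3L, and vector alone, which will reveal only large titer differences. This week, confirm animal protocol coverage, book training, sequence both plasmids, check surface expression and start endotoxin-free preps, about 2 mg each, including vector.

Under isoflurane with analgesia, inject each tibialis with 30 µl saline containing 25 µg DNA (plasmids mixed 1:1). Straddle the site with the electrodes and immediately give about six 20 ms pulses at 100 V/cm (50 V across 5 mm). Practice with dye on a cadaver first.

Prebleed, immunize at weeks 0, 3 and 6, and bleed two weeks after boosts. Titer by flow on live transfected versus parental cells. If titers are weak, boost with receptor-expressing cells or membranes.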